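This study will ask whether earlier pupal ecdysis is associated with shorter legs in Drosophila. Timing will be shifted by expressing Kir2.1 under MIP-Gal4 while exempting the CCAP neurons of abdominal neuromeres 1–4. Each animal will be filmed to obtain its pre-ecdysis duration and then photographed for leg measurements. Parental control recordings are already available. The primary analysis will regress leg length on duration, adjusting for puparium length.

The primary genotype will carry Pburs-Gal80, with Burs-Gal80 as the alternative. Although the exempted neurons are known by their CCAP, CCAP-Gal80 only partly blocks MIP-Gal4 in them, whereas lines based on their co-expressed bursicon subunits suppress it. Residual Kir2.1 could delay ecdysis and distort the predictor. Because this preference rests on qualitative larval staining, we will verify it at pupal ecdysis using MIP-Gal4 and UAS-mCD8-GFP. Regression will proceed once CCAP-stained cells in neuromeres 1–4 lack GFP and target cells retain it. CCAP/MIP cells in neuromeres 8–9 will be treated as silenced.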